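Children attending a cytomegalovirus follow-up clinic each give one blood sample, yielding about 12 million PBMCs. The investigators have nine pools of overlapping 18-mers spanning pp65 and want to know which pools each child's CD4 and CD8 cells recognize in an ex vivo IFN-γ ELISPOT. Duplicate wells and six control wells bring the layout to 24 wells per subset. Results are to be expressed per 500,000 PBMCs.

A spot forms where a T cell recognizes presented peptide and secretes IFN-γ. Each well therefore needs responders, presenting cells, and a suitable dose.

Consider responders first. Splitting N cells and depleting one subset from each half gives N/1,000,000 wells per assay, or 12 here. Half of each subset is discarded on beads. If captured cells could be plated, one separation would give N/500,000 wells per assay, the required 24.

Presentation suggests which subset to capture. CD8 cells carry HLA class I and probably present peptide to one another. On beads, with no presenting cells added, they give roughly the counts of CD4-depleted PBMCs. Captured CD4 cells may lose about two thirds of their spots, possibly for lack of accessory cells. We therefore capture CD8 cells.

Finally, CD8 responses to 18-mers fade below about 3 µg/ml, yet that dose may cut CD4 counts roughly threefold relative to a tenfold lower one. The fractions therefore need different doses, and the procedure follows.

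1. Suspend the 12 million PBMCs in 2 ml of PBS with 2% serum.
2. Add five to ten washed anti-CD8 Dynabeads per expected CD8 cell, and rock for 20 minutes at 4°C.
3. Collect the unbound cells on the magnet, clear them on it again, and pellet them for the CD4 assay.
4. Wash the bound cells twice, leaving the beads attached, for the CD8 assay.
5. Resuspend each fraction in N/(5 million) ml of medium, here 2.4 ml, and plate 100 µl per well.
6. Add each peptide to a final 3.3 µg/ml in CD8 wells and 0.33 µg/ml in CD4 wells.
7. Incubate for 24 hours and report spots per 500,000 starting PBMCs.

The CD4 losses rest on little evidence, and CD8 sensitivity near the detection limit is uncertain. Before screening, confirm that CD8 depletion exceeds 95%. In known responders, titrate both fractions with matched DMSO and compare bound CD8 cells with CD4-depleted PBMCs from equal starting numbers. Include a common viral CD8 epitope pool, although some donors will not recognize it.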